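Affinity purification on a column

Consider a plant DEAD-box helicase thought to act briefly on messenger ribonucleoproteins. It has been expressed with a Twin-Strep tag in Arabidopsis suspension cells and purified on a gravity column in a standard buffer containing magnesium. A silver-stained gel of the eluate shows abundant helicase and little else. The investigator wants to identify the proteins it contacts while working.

A helicase can keep hydrolyzing ATP in an extract, releasing its partners before they reach the column. Hydrolysis needs magnesium, so try stalling the full-length wild-type enzyme as the cells break.

Divide the cells into three portions. For the first, replace magnesium with 1 mM EDTA and add no ATP. Give the second 5 mM magnesium acetate, and the third magnesium plus ATP or its nonhydrolyzable analog AMP-PNP. Maintain each condition through cold lysis, loading and washing, and process untagged cells alongside. Compare tag-specific bands relative to recovered helicase. Submit eluates made with and without nucleotide for mass spectrometry, because nucleotide secures some partners and displaces others.

The familiar alternative, a motif II glutamate-to-glutamine substitution, traps certain helicases but can weaken partner binding in others, even while RNA stays clamped. It should be adopted only if it outperforms wild type.

Evidence for chelation is limited to a few insect-cell immunoprecipitations, so let the pilot decide. Avoid EDTA for metal-dependent assemblies such as ribosomes, and verify new partners independently.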